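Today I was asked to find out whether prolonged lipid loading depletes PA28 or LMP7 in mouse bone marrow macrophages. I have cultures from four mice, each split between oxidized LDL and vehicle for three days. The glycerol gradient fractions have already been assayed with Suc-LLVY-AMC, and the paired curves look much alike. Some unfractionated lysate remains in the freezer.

Matching curves cannot tell me that either protein survived. PA28 can disappear with little change in gradient activity, and LMP7 loss has been linked to lower, unchanged and higher cleavage. I will therefore blot every saved lysate for both PA28 and LMP7, and judge depletion against its vehicle partner at equal loading.

Since labs disagree for reasons still unknown, and the PA28 evidence is sparse, I also need wild-type cells and both knockouts taken through our exact procedure. Their separation and scatter will show whether these curves can tell me anything about either loss.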